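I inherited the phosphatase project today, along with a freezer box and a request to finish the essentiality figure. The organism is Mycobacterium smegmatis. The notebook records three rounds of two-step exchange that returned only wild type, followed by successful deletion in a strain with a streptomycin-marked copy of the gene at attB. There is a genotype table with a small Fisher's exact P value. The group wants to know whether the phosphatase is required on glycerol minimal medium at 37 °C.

What does that P value give me? It says deletions were easier to recover in one background. But recovery involves recombination, competition with wild-type neighbours and survival on sucrose. A null that stumbled at any of those could produce this table and still grow well on glycerol. Such misleading results can happen in this species, though I don't know how often or why. I will have to ask directly whether the deleted strain can give up its remaining copy.

First I'll recheck the frozen stock to be sure the native locus is deleted and attB holds the sole intact gene. Then I need a vector for that same site with another marker, and kanamycin will do. Half my cells get it empty. The other half get the same mass of it with the phosphatase gene inserted. Without that control, a blank plate might just mean that exchange doesn't work.

I'll plate on glycerol minimal agar at 37 °C with kanamycin as the only drug, and incubate well past the usual time. Next I'll test colonies on streptomycin. Any that grow probably kept the old vector, so they don't count. Sensitive ones go to PCR and Southern blotting, since I must exclude an intact gene elsewhere in a supposed null. The figure should show verified swaps per microgram for each vector.

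If the two bars are about level, the gene is dispensable here and I've made the missing mutant. I would passage it without drug, screen for vector loss, measure growth of the unmarked strain and complement any phenotype. If only the control swaps, I can argue for essentiality, perhaps adding regulated depletion. A very few nulls would send me to sequencing for suppressors. No swaps in either arm would tell me nothing, leaving depletion as my route.

Meanwhile, the legend will give the counts and read, "Deletion was obtained only in the merodiploid, and viability of the null remains untested."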